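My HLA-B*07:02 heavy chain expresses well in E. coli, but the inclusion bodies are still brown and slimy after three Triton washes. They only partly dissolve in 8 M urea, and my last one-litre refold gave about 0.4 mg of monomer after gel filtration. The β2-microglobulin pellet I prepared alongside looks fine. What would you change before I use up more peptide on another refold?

Brown, slimy pellets usually mean incomplete lysis, leaving DNA and membranes that Triton alone won't remove. You were probably adding much less heavy chain to the refold than you thought, so clean it up first.

Resuspend in 50 mM Tris pH 8 with 0.5 mg/mL lysozyme, then add 5 to 10 mM MgCl2 and 20 µg/mL DNase I, without EDTA. Leave for 30 to 60 minutes at room temperature and sonicate on ice until watery. Wash twice with 0.5% Triton, once with 1 M NaCl and once without detergent, homogenising fully each time and scraping off any loose brown layer. Aim for a chalky, off-white pellet.

Disulfide cross-linking could also limit solubility, so dissolve in fresh 8 M urea with 10 mM DTT, without heating. Switch to 6 M guanidine if it resists. Spin hard and run both fractions on a gel, estimating concentration against BSA. An A260/A280 near or above 1 means nucleic acid remains. If it stays dirty, regrow.

Then try a 50 mL refold with 1 µM heavy chain, 2 µM β2-microglobulin and 10 µM peptide, adding heavy chain last, in three portions over a day or two. That costs about 0.5 mg of peptide. Run a known B*07:02 binder alongside: if only that folds well, your peptide is the problem, and if neither does, remake the buffer with fresh glutathione.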